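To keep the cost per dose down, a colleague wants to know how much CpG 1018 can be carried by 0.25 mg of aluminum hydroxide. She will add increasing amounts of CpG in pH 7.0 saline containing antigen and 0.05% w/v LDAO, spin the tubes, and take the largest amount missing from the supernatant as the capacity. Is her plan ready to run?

It needs one more comparison, because her capacity could include CpG that never bound. Even without aluminum, 0.05% LDAO depletes dissolved CpG 1018, and in neutral saline it leaves no visible precipitate to warn her. Not every lab gets the same result, so she should process replicate aluminum-free CpG tubes in her buffer, with and without LDAO, and compare the supernatants at 260 nm. A drop beyond replicate scatter means her estimate is affected. She should trim LDAO as far as the antigen permits, confirm recovery, and then run the loading series.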